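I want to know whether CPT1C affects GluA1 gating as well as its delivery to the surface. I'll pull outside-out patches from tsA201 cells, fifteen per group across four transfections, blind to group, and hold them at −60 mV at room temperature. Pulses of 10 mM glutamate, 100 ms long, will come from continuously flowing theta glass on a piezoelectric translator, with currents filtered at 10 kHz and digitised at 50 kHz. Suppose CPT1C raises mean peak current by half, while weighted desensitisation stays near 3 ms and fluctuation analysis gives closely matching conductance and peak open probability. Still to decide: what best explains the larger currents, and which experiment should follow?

Peak current is the product of receptor number, single-channel conductance, peak open probability and driving force. With voltage fixed and the middle two matching, I am left with number, provided the measurements could have revealed a gating change.

Could slow solution exchange have hidden one? It would need to take a millisecond or more to seriously blunt a response that desensitises in 3 ms. Piezo-driven theta glass typically exchanges in roughly 0.1–0.3 ms at an excised patch, 10 mM glutamate is near saturating, and 3 ms is about what GluA1 should give. The 10 kHz filter is also amply fast. I would confirm exchange with open-tip junction currents and rise times, but I see no reason for it to produce a 50% difference between groups.

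I also wonder about patch area, which varies considerably. However, CPT1C patches would have to be systematically half again as large, which is unlikely with similar pipettes and blind recording. That variation should mainly widen the uncertainty.

My best explanation is therefore about 50% more functional receptors per patch, with no detectable change in the gating properties measured. The channel counts from fluctuation analysis should agree, although they are not independent evidence. Next I would measure surface and total GluA1, by labelling an extracellular epitope on live cells and then staining with a second colour after permeabilisation. A higher surface-to-total ratio would support altered trafficking, whereas a proportional rise in both would point to greater expression or stability.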